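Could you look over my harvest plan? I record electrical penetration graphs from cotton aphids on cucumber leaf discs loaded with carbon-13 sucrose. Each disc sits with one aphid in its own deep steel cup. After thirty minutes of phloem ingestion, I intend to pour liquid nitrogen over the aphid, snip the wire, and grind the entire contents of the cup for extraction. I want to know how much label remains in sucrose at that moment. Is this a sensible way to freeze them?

Yes, go ahead with the direct pour. It causes trouble when someone needs to see the stylet tips inside a particular cell, because the stream tends to dislodge the aphid and take the stylets with it. For that purpose, the aphid should hang under the leaf while nitrogen lands on the far side. You are grinding everything in the cup together, so an aphid that comes loose still ends up in the same extract, and there is no positional information to lose.

1. Confirm from the trace that the aphid has completed your thirty minutes of ingestion.
2. Pour enough nitrogen to cover the insect and disc promptly, without splashing material out, and note the time.
3. Cut the tether and grind the contents with a prechilled pestle, keeping them frozen.
4. Let the nitrogen evaporate before sealing any container, and add cold extraction solvent before the powder thaws.

Give most of your attention to consistent timing and continuous cold, since enzymes can resume breaking down sucrose in thawed tissue.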